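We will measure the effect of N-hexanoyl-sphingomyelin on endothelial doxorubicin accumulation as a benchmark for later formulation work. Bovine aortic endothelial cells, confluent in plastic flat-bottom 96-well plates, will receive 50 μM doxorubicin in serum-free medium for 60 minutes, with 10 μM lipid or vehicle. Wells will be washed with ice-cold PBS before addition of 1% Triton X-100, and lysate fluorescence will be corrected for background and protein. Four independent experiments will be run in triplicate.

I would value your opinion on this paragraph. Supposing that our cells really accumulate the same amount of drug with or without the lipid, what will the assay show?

The assay counts whatever doxorubicin survives the washes and dissolves in Triton, so I considered whether the lipid could leave extra drug on the plastic and have it counted as uptake. Doxorubicin does adsorb to surfaces to some extent, but adsorption common to both groups cannot create a difference. The lipid would have to add a wash-resistant deposit of its own.

That seems unlikely here. Confluent cells cover the well floor, and the lipid's phosphocholine headgroup has no net charge with which to attract the cationic drug. Surfaces coated with such headgroups tend, if anything, to adsorb less. The short-chain lipid is also relatively water-soluble and is present at only one-fifth of the drug concentration, making it a poor agent for fixing drug to the walls through washing.

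The vehicle comparison, protein correction and four independent experiments suit your purpose. If the cells accumulate equal amounts, the assay should show the same corrected fluorescence in both groups, giving a lipid-to-vehicle ratio of about 1 within experimental scatter.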